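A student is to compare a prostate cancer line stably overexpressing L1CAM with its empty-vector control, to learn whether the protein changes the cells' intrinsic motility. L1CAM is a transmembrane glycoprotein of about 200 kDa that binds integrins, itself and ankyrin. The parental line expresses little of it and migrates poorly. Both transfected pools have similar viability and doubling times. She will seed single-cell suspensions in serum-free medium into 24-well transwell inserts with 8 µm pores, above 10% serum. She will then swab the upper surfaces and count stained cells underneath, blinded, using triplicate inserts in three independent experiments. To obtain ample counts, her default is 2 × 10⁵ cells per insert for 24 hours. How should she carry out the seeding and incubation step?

For the count underneath to reflect intrinsic motility, the two pools must supply similar numbers of live cells, experience the same attractant, and reach the pores as individuals. Similar viability and doubling times make unequal survival or growth an unlikely explanation over 24 hours. The serum gradient will decay, but from the same starting point in both groups. Blinding and independent repeats cover scoring bias and variation between days.

That leaves the assumption that a single-cell suspension remains single after settling. A 24-well insert has about 0.33 cm² of membrane. A rounded cell 15–20 µm across covers roughly 180–310 µm², so 2 × 10⁵ cells need 0.35–0.63 cm² before they even spread. The default therefore gives a packed, partly stacked layer, with almost every cell touching others.

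Crowding need not affect both pools equally. L1CAM binds itself and integrins on neighbouring cells, so the overexpressing pool may form clusters that cannot readily enter 8 µm pores. Those contacts could also trigger signalling that promotes movement. A real gain in motility could thus be hidden or reversed, or a contact-dependent effect mistaken for an intrinsic one. The empty vector cannot correct for this, because the extra adhesion comes with the protein under test.

At 2 × 10⁴ cells, rounded cells cover only about 10–20% of the membrane, making contacts much less frequent. The cost is lower counts in a poorly migrating line. However, even 1% migration would give 200 cells per insert, which is adequate if the whole underside is counted. Shortening the incubation would sacrifice those counts, while extending it would allow more division and further weaken the gradient.

She should therefore seed about 2 × 10⁴ well-dispersed cells per insert, incubate for 24 hours, and count the entire underside. In the first experiment, she should inspect the upper surfaces after settling and before swabbing to confirm that both pools remain mostly single cells.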